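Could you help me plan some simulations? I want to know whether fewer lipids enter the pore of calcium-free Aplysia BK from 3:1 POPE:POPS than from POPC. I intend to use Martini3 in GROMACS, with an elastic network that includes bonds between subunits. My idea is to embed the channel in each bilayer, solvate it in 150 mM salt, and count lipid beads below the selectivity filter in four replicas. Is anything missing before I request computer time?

Request enough time to run each membrane with a water-excluded pore as well. Atomistically, this pore usually dewets and can be blocked by lipid tails. In your model it stays wet and admits a few beads, mostly headgroups, amounting to half or less of the lipid in an atomistic block. You should see less entry from the mixture, but excluding water sharply raises entry and practically erases that difference.

1. Compare water and lipid counts with atomistic data for the calcium-free state, confirming that only the atomistic pore dries.

2. Build wet and dry versions of each bilayer with otherwise identical settings. Include pure POPE if you want to discuss charge, since your comparison also swaps PC for PE.

3. For the dry versions, delete cavity water and repel water beads from a sphere centred on a ring of pore-lining backbone beads. Use V = ½k(R − r)² at distances r < R from the centre, and zero outside. Start at R = 1.1 nm and tune R and k until only the cavity stays dry.

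4. Implement this as a spherical flat-bottomed restraint with a negative radius, placing the water reference coordinates at the centre. The sphere cannot follow the protein, so restrain the backbone in both versions, at 1000 kJ/mol/nm² for equilibration and 1 kJ/mol/nm² for production. Check the alignment.

5. Collect tens of microseconds per condition, taking error bars from your independent replicas.

6. Count water, headgroups, tails and distinct lipids in a cylinder about 1 nm in radius, running 2 nm from the innermost filter residue toward the cytoplasm. Multiply beads by about four to estimate water molecules or lipid heavy atoms.

The dry runs are your best bet for representing the dewetted state, although forced drying may leave a void that any lipid fills, masking a difference that natural dewetting would keep. Run both versions and report the membrane effect separately for each.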